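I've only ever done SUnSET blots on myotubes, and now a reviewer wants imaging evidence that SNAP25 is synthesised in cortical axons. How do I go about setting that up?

Use puro-PLA, which pairs your SUnSET anti-puromycin with a rabbit SNAP25 antibody, ideally N-terminal, to show newly made protein as puncta. You'll need a Duolink kit and microfluidic chambers with 450 µm grooves.

Grow cortical neurons to DIV10 to 14. Add 2 µM puromycin to the axons alone for five to ten minutes, keeping the soma side fuller to exclude it, since fast transport could deliver somatic protein within minutes. Rinse, fix in 4% PFA for 15 minutes, permeabilise and run the PLA.

Include no-puromycin, single-antibody and anisomycin controls (40 µM on the axons, 30 minutes beforehand and throughout). Check that somata stay unlabelled, and measure crossover into axons by labelling only the somata in sister chambers, with volumes reversed. Count puncta per length of tau-positive axon, blind, across three cultures.

Titrate antibodies on coverslips first, as SNAP25 is abundant. If the reviewer suspects transport from somata, remove them just before labelling, and add smFISH to show axonal mRNA.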